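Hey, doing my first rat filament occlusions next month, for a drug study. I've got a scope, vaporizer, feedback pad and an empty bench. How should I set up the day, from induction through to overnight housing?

Arrange the bench as prep, surgery and warmed recovery, and practice on pilot animals first. Start with about four rats daily, randomized and blinded.

- Weigh, induce with 4% isoflurane and maintain at 1.5 to 2%, with scavenging. Give eye ointment, local bupivacaine and your approved analgesic.
- Hold rectal temperature at 37°C. For 300 g rats, advance a silicone-coated 4-0 filament 18 to 20 mm from the bifurcation, stopping at slight resistance.
- Occlude for 60 to 90 minutes. Borrow a laser Doppler to confirm a 70% drop, or score deficits awake before reperfusion.
- Give 5 mL warm subcutaneous saline. From first waking, keep cages half over a 37°C mat for about six hours, since unwarmed rats can lose 2 to 3°C within an hour after isoflurane, and cooling mimics neuroprotection. Check temperature every 15 to 30 minutes for two hours, then hourly, ideally with implanted loggers in your pilots.
- Overnight, keep cages half on low heat, with mash and gel on the floor. Check that evening and early next morning, including temperature, against preset humane endpoints.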